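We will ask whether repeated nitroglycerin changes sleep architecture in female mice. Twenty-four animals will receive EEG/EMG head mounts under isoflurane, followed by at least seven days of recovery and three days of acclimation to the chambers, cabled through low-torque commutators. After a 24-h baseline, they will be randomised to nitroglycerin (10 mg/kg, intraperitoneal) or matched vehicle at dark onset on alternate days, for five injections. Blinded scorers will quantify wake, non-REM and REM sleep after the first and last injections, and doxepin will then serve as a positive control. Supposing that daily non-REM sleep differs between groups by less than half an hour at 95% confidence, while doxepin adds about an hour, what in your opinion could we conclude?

Any effect has to pass from the animal's sleep, through the electrodes and the scorers, into a daily total, so it helps to ask where it could be lost along the way.

In the animal, the head mount and cable could disturb sleep or leave some soreness. Both groups share that burden, so to hide an effect it would have to interact strongly with nitroglycerin or leave sleep unable to change. That is unlikely after at least ten days of recovery and acclimation with low-torque commutators. Your baseline will show whether sleep is normal, and the doxepin response shows that it can still move, at least upwards.

At recording and scoring, a mouse lying still in discomfort could be counted as asleep. EEG largely closes that route, because quiet wakefulness lacks the sustained slow waves of non-REM sleep. Misclassification would need to cancel a real loss across hundreds of epochs, which is implausible with clean signals and blinded scorers.

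Summation is where something does get left behind. Nitroglycerin is cleared quickly and its acute behavioural effects last hours, so sleep lost or gained early in the night could be repaid later. The same total could also be split into shorter bouts. Neither would make the daily figure wrong, and your recordings already contain the hourly profiles, bout lengths and REM amounts needed to examine them.

Provided the whole confidence interval lies within half an hour either way, you could conclude that this regimen does not change daily non-REM sleep by more than that, relative to vehicle, in female mice on the days recorded. That is an informative negative result, roughly a 5% bound, from a system shown to detect an hour's change. Extending it to sleep architecture generally would require the timing, bout and REM results to agree, and it would not by itself show that migraine-like pain spares sleep.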